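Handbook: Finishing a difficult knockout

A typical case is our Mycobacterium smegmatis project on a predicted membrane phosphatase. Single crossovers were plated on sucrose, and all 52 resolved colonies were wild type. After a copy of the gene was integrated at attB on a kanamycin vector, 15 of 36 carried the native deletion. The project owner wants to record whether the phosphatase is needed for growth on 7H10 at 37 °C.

Try removing the second copy before recording a verdict. A viable mutant can be missed because it seldom arises, loses to wild-type siblings or dies on sucrose, and an extra copy could help at those stages alone.

1. Confirm the native deletion, so that the attB copy is the only one left to remove.
2. Transform that strain with an empty hygromycin vector that integrates at attB. Replacing the resident vector creates a null without sucrose selection.
3. In parallel, use an equal amount of the hygromycin vector carrying the gene, to show that exchange works.
4. Select on 7H10 with hygromycin alone at 37 °C, because kanamycin would force retention of the gene. Wait for slow growers.
5. Find kanamycin-sensitive colonies, since doubly resistant ones probably keep the gene. Verify candidate nulls by PCR and Southern blot.
6. Compare verified swaps per microgram. Similar yields mean the phosphatase is dispensable here, and you have its null. Swaps with only the gene-carrying vector support essentiality.
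7. Sequence very rare nulls, which may carry suppressors. If neither vector swaps in, the test says nothing, so use regulated depletion.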